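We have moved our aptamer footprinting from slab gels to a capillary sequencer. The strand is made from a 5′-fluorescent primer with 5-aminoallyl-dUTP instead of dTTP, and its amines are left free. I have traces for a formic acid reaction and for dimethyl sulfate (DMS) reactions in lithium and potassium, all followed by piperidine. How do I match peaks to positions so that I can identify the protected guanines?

The usual alignment matches formic acid peaks to purines and DMS peaks to guanines. Here it would slip at every aminoallyl-dU, because both reactions also cleave that residue, whichever instrument separates the fragments.

Align the formic acid trace to A, G and aminoallyl-dU, and the DMS traces to G and aminoallyl-dU. Start from a distinctive peak cluster, identify shared peaks from your sequence, and measure protection only at guanines. Evidence for this cleavage is sparse, so check uncertain peaks against the pattern from a thymine-containing copy, which should lack them.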